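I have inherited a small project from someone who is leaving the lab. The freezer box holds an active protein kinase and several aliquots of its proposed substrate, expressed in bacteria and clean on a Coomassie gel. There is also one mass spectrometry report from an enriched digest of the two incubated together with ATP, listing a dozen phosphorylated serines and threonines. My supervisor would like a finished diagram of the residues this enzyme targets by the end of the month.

I could draw the diagram today if I knew that the substrate gave no phosphosites by itself. I don't know that. The host might have modified it, a trace kinase might have co-purified, or material might have carried over between injections. A gel would show none of this, and a localisation score only tells me where a phosphate sits. I could lose up to about half of this list, or none of it. Other people's findings disagree, so I need to test these aliquots myself.

My priority is thus substrate plus ATP without enzyme, carried through the entire workflow. Would one tube do? No, because faint sites flicker in and out between runs. Something detectable one time in three would slip past a single control two times in three, and past three controls with probability (2/3)^3, roughly 30%. I will run at least triplicates with and without kinase from one pooled stock, adding β-casein before the protease and keeping enrichment and search settings constant. The controls go on the column first.

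My spreadsheet will have one row per residue, gathering all its peptides, with detection frequencies for both conditions. Since a missing identification does not mean a missing peak, I will also pull areas from every file and scale them to the casein signal.

A residue earns a place on the diagram if it appears repeatedly with enzyme and is absent otherwise, or if its measured rise stands well clear of replicate noise. Apparent rises stay provisional, and flat signals get no attribution. The control values will be displayed throughout.

For the key residues I will compare wild type and alanine mutants using radioactive ATP, which counts only new phosphate, and run each protein alone too. Inactive kinase will test for contaminating activity, and a tube without ATP will tell me whether background was there beforehand.

Stretches without coverage need an independent assay. I will claim nothing about preference without occupancies, or about cells without cellular data.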